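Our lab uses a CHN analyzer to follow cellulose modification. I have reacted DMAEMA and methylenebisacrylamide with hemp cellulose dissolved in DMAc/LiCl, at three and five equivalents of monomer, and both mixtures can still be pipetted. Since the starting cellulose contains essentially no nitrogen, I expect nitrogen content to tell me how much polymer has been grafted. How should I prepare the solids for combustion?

Most people would precipitate everything in water and extract until the nitrogen stops falling. That plateau can mislead, because crosslinked PDMAEMA particles stay inside the regenerated cellulose. The analyzer counts their nitrogen too, and they may hold most of the polymer present.

At around 30 µm, they can be separated while the cellulose is still in solution. Save some whole mixture, then make 10 mL up to 50 mL with moisture-free DMAc/LiCl (6.6 wt% LiCl). Give it 10 minutes at 1,450 × g, retain the sediment, and clarify the liquid through a 10–16 µm sintered funnel. Pour the filtrate into 500 mL of deionized water. Soak all three fractions for five days, refreshing the water every two, and vacuum-dry to constant mass. Leftover DMAc also contains nitrogen.

Compare feeds by the filtrate solid's nitrogen, remembering that crosslinker and trapped chains can contribute. The size of the bias is not well established for CHN, so analyze the whole portion as well. Finally, weigh the sediment and check it by FTIR, since cellulose at 897 cm⁻¹ means your filtrate may be unrepresentative.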